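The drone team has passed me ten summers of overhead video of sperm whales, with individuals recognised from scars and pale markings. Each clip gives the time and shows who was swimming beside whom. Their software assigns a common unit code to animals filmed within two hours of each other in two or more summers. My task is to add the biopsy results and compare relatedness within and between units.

Filming from above doesn't change the bookkeeping: the software gains links and never drops them. Families that slowly joined up would share a code, tied by too many connections for a weak-link search to notice.

So I need each well-filmed summer separately, before seeing any genotypes. I'll collapse clips into days and score pairs as twice their days in one cluster over their summed days on film. Eigenvector modularity above about 0.3 will flag candidate subsets, though animals loading between -0.1 and 0.1 could belong on either side.

Then I'll follow those subsets across summers, counting shared and separate days. A lasting shift from independence to near-constant companionship earns them their own codes and a merger date. On-and-off company earns one code with module labels. This choice matters most, because blending unrelated families drags down within-unit relatedness.

It is also a judgement with thin evidence behind it, so my matrix permutations will use both the joined and divided versions. Summers with few flights can't vouch for cohesion.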